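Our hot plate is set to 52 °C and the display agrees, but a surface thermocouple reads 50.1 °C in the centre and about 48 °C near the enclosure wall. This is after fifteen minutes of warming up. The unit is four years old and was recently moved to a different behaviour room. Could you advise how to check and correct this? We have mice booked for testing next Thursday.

The likeliest cause is poor thermocouple contact, followed by draughts or calibration drift.

1. Tape a fine probe flat with thermal paste, insulate it on top, and check it against a reference thermometer in a 52 °C water bath.
2. Move the unit away from vents, fit the enclosure and warm it for 30 to 45 minutes. Measure the centre and four edge positions.
3. If readings are uniformly low, adjust the calibration offset or raise the setpoint until the surface holds 52 °C.
4. If the edges remain over about 1 °C cooler, use a smaller central enclosure or request a heater service, since an offset cannot fix unevenness.

Check today so you can borrow a unit before Thursday if necessary, and log the surface temperature before each session.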